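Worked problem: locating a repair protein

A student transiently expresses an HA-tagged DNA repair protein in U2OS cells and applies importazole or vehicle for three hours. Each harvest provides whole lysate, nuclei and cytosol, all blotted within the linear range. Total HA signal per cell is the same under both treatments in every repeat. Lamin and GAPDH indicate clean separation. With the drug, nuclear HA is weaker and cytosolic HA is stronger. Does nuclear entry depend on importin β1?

Begin by asking whether the cells still contain the same amount of the protein. Importazole sometimes depletes plasmid-expressed proteins within a few hours. Both fractions may then fade, and nuclear loss counts as evidence only if it exceeds the general decline, estimated with a non-nuclear protein bearing the same tag. Because this effect varies among proteins and laboratories, it should be checked in whole lysate for each new construct.

Here that measurement is already available, and the total is unchanged. There is no decline to correct for, so the ordinary interpretation applies: protein missing from the nucleus is now in the cytosol.

Divide nuclear HA by lamin and cytosolic HA by GAPDH. Express each treated value relative to its matched vehicle value, and summarize at least three independent experiments. A reproducible nuclear decrease with a cytosolic increase supports import through importin β1. Present the whole-lysate blot alongside the fractions, since it justifies this reading. Co-immunoprecipitation with importin β1 would strengthen the conclusion by a separate route.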